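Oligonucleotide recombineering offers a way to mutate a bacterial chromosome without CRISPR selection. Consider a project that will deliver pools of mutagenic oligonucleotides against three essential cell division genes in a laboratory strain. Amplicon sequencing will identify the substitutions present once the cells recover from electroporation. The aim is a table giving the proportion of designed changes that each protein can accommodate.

Grow every pool for about 15 generations beyond recovery before filling in the table. In CRISPR libraries of fabZ, lpxC and murA in E. coli SX43 in rich medium, some edits detectable at recovery disappear with further growth. Early tolerance estimates therefore run higher than late ones, by different amounts in different libraries. Dropout there largely levels off by 15 generations, but with another editing system and other genes, both the loss and its timing need checking.

Include synonymous and known lethal edits, and sequence at recovery, after overnight expansion (generation zero), and at 5, 10 and 15 generations. Sum log2(final OD/starting OD) to count generations. Transfer enough edited cells to preserve diversity, and compare pools at equal reads per variant. Lethal controls that are already gone at recovery justify an early call, while controls still falling at the end suggest trying longer passaging.

The late endpoint is practical, but has not been shown to judge viability more accurately, and slow yet viable mutants may be lost. By default, tabulate detected edits divided by designed edits at generation 15, with the decline since recovery beside each value.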